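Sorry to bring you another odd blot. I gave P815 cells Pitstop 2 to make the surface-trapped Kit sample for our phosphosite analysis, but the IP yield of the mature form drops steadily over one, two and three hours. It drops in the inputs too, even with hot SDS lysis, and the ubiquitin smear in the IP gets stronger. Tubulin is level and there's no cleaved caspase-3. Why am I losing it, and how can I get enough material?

My best bet is that mature Kit is being ubiquitinated and degraded during the treatment. Kit in P815 is constitutively active, and blocking clathrin alone can divert it into raft-dependent uptake, which destroys it faster. Try closing both routes by adding 50 µM Pitstop 2 and 1 µg/ml fresh, light-protected filipin together. This may not work in every line, so check it in yours before scaling up.

Loss in hot SDS argues against poor extraction, and level tubulin without cleaved caspase-3 makes cell death unlikely. If filipin doesn't help, remember that Pitstop 2 has off-target effects, and consider these:

- Lysosomal degradation could continue through incomplete blockade or Kit that was already inside. Bafilomycin A1 at 100 nM should rescue it.
- Proteasome-dependent loss should respond to 10 µM MG132, although this also depletes free ubiquitin and can impair lysosomal sorting.
- Reduced maturation could leave normal turnover unreplenished. Suspect this if the immature band builds up, in which case a shorter treatment is the fix.

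Run one three-hour pilot with vehicle, Pitstop alone, filipin alone and both, sampling also at 15, 30 and 60 minutes. If you test bafilomycin or MG132, add them thirty minutes before Pitstop. Blot for Kit and measure surface Kit on live cells by flow in parallel. You need both a preserved mature band and raised surface Kit, because bafilomycin in particular may restore the band by preserving endosomal receptor, which is the wrong pool for your analysis.

For the preparation, I'd use the double block at the earliest time that meets both tests, keeping a filipin-only control because disrupting cholesterol can alter signalling. Otherwise, try Pitstop alone for 15 to 30 minutes and scale up the cells three- to fivefold. Treat in serum-free medium, since albumin binds Pitstop 2, and match the vehicle. Lyse cold with fresh orthovanadate, NaF and protease inhibitors, then IP and, for mass spectrometry, excise the mature band. Normalise phosphopeptides to recovered Kit. I'd keep bafilomycin and MG132 out of this sample if possible, as they can alter phosphorylation.

If surface Kit never rises, label cells on ice with 0.5 mg/ml sulfo-NHS-SS-biotin for thirty minutes, quench with glycine and capture on streptavidin. It takes more cells, but isolates the surface pool without relying on the drugs.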